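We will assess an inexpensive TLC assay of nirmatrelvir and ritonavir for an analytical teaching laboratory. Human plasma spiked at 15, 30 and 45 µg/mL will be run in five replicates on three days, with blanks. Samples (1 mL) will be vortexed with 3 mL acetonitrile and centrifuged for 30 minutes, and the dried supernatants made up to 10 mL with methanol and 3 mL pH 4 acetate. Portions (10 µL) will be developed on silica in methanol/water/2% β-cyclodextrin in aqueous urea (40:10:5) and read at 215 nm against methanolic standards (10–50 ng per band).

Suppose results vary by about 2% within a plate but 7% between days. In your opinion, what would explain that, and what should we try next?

The 2% repeatability suggests that spotting and scanning are consistent. Plasma could absorb at 215 nm or trap drug, but blanks and spike recoveries will reveal that, and with the same plasma it would bias each day similarly. What changes between days is the plate, the standards and the developing conditions, including humidity, chamber saturation and mobile phase composition.

Ordinary plate and calibration variation is the likeliest explanation, and 7% is acceptable for teaching. Next, run aliquots of one extract on several plates within a day and across days, with standards on every plate. If same-day plates differ as much, standardize plate conditioning and development. Otherwise, tighten daily solution and sample preparation.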